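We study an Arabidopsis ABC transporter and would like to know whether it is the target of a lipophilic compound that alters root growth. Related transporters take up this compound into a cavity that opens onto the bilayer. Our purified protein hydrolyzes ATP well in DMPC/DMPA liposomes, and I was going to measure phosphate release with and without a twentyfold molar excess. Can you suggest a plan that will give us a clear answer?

Titrate the compound in lipids resembling the transporter's own plant membrane as well as in DMPC/DMPA. Match the lipid-to-protein ratio and preincubation, cover equimolar to at least 300-fold excess, and give each series its own solvent control. Short, saturated lipids can preserve turnover yet raise the necessary dose more than tenfold, perhaps by limiting penetration, so your planned test could miss a real target. Whether this applies to your protein needs checking directly. Put your trust in low-dose inhibition, since very high doses can damage the bilayer.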